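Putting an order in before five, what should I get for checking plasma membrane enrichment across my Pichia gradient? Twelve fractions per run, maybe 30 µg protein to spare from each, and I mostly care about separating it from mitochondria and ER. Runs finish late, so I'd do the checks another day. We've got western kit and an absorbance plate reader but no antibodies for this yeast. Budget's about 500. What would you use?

I'd order enzyme assay reagents, since they suit your plate reader and avoid gambling on antibody cross-reactivity. Get ATP, sodium orthovanadate and a malachite green phosphate kit for plasma membrane Pma1, plus cytochrome c, NADPH and dithionite. Add azide, nitrate and molybdate if you lack them, to suppress ATPase assay background. That should fit within 500.

Measure vanadate-sensitive ATPase for plasma membrane, oxidation of dithionite-reduced cytochrome c for mitochondria, and NADPH-dependent cytochrome c reduction for ER, the last two at 550 nm. Allow about 2 µg per well for the first two and 5 µg for ER.

Snap-freeze separate aliquots in their sucrose and keep them at −80 °C, so each thaws once. Include the starting membranes to calculate enrichment. Avoid long water washes at harvest and compare fresh and thawed membranes once, since starvation plus freezing can erase the Pma1 signal in baker's yeast and might in Pichia.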